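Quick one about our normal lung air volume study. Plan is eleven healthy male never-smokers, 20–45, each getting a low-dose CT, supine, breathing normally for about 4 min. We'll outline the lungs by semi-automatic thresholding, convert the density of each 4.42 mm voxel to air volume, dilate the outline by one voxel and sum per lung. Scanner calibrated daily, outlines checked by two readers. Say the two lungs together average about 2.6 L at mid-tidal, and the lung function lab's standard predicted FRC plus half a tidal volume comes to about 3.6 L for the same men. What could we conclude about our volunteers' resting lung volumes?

The two figures describe different postures. Standard FRC predictions come from seated subjects, whereas the CT is supine. On lying down, the abdominal contents push the diaphragm towards the head and blood shifts into the chest. In healthy men this lowers FRC by roughly 0.7–1.0 L, enough to explain most or all of the 1.0 L gap. Averaging over four minutes of quiet breathing approximates mid-tidal volume, so adding half a tidal volume is appropriate, but it does not correct for posture.

The outline could also miss air. Coarse voxels and breathing blur the lung edge, but density conversion largely preserves the air in mixed voxels, and dilation recovers most of that rim. Dilation also admits some fat, which reads as about 10% air and probably adds only tens of millilitres. Excluding the trachea and upper airway loses roughly 0.1 L. These effects partly cancel and are far too small to explain a litre.

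Finally, 3.6 L is a prediction. Individual FRC scatters around predicted values by roughly 0.5 L, so the mean of eleven men could differ by 0.15–0.3 L by chance, which again is secondary.

The supportable conclusion is that these volunteers hold about 2.6 L at supine mid-tidal breathing, a plausible normal value. It shows neither unusually small lungs nor a CT underestimate, and should be reported as a supine reference only. Their upright volumes are probably near prediction. Measuring FRC by helium dilution both seated and supine would confirm this, with the supine value plus half a tidal volume serving as the CT comparator.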